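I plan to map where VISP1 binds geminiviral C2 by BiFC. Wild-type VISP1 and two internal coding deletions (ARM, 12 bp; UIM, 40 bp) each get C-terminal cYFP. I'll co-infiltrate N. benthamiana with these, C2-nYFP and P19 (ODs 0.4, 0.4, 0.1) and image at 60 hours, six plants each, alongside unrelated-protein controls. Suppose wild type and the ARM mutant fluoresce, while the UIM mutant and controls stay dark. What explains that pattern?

The tempting reading is that C2 binds through the UIM and does not need the ARM. But a dark BiFC sample only speaks to binding if the fusion protein is present, and deletions can destabilise a protein or lower its expression. Is there a particular reason to think this mutant would be missing its fusion?

There is, in the deletion lengths. The ARM deletion removes 12 bp, or four codons, so the downstream sequence stays in frame. The UIM deletion removes 40 bp, which is 13 codons plus one base. Because it is internal and cYFP is at the C terminus, everything after the junction is read in the wrong frame. The ribosome will add unrelated residues until it meets a stop codon, and no cYFP will be made. This construct would stay dark whether or not the UIM has anything to do with C2. Six plants would simply reproduce the failure, and P19 cannot help, since suppressing silencing does not restore a reading frame.

The other samples remain informative. Wild-type fluorescence against dark controls supports an association with C2, provided the control proteins are expressed. The ARM signal shows that those four residues are not essential for it.

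I should sequence the UIM plasmid and translate it through the tag, in case 40 bp is a recording error. If it is correct, I need to rebuild with an in-frame deletion of 39 or 42 bp, or substitute key UIM residues. Then I should confirm that the full-length fusion accumulates comparably to wild type, using an antibody that recognises the cYFP fragment. Only then would lost fluorescence implicate the motif.

As designed, the UIM mutant is dark because a frameshift eliminates its cYFP tag, so the pattern does not map C2 binding to the UIM.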